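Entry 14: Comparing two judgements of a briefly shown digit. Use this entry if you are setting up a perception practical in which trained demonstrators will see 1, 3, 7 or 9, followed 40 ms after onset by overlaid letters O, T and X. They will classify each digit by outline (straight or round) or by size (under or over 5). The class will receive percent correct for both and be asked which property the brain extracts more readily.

Expect outline to win, but don't credit faster processing yet. This mask hides 1 and 7 best, and only the outline judgement groups them. Answering "straight" on unseen trials probably contributes, and outline may also need less information.

To check, add present/absent trials, half blank, and test intervals from chance to ceiling. Fit accuracy = s + (1−s)g, with a visibility curve s per digit and guessing g set per task. Refit with curves per task. If the digit model's AICc is over 10 lower, report that unequal visibility could explain the gap. Otherwise, leave it unexplained.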